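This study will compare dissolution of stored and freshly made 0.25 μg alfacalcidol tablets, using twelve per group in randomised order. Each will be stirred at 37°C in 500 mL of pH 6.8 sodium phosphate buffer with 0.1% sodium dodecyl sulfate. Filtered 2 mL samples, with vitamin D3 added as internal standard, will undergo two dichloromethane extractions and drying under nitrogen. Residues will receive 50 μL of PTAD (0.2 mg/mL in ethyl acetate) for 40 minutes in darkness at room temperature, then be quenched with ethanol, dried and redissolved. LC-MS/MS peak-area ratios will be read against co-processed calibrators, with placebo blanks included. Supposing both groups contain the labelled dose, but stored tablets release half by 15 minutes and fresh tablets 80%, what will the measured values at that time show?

Only tagged drug is detected, so the PTAD step must keep pace with the sample. Each residue holds at most 1 ng of alfacalcidol against 10 μg of reagent, a roughly 20,000-fold molar excess, and this fast cycloaddition should be essentially complete within 40 minutes. Any shortfall would affect calibrators and both groups proportionally and cancel out.

The values will therefore be read directly as release. Complete dissolution gives 0.50 ng/mL, so at 15 minutes stored tablets should measure about 0.25 ng/mL (50%) and fresh tablets about 0.40 ng/mL (80%). The 30-percentage-point difference will be reported with its confidence interval and interpreted as slower dissolution after storage.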